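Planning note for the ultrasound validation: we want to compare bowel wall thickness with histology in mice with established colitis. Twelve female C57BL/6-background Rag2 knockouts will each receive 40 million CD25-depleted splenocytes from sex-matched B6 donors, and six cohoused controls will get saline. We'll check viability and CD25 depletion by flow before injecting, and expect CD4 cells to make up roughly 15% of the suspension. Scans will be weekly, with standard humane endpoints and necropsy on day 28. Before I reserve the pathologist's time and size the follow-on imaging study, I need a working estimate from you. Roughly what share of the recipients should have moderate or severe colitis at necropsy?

Forty million splenocytes at 15% CD4 deliver about six million CD4 cells per mouse. Conventional transfer colitis uses roughly half a million purified naive cells and commonly takes five to eight weeks. It is tempting to assume that a tenfold larger dose will bring disease forward to day 28.

However, the model depends on a small population expanding extensively in an empty host, which favors clones driven by gut microbes and their differentiation into effectors. A large, diverse inoculum fills that space quickly. Competition for antigen and cytokines then limits expansion per cell, so more cells can produce less disease.

The composition points the same way. CD25 depletion leaves Foxp3-positive regulatory cells that express little or no CD25. If these make up just 2 to 3% of the remaining CD4 cells, each mouse receives well over a hundred thousand, and they can expand and regain CD25. Memory T cells, CD8 cells and many B cells come along too, making the transfer resemble immune reconstitution. A clean CD25 flow check would not exclude this protection.

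Sex-matched B6 donors make rejection and graft-versus-host disease unlikely, and the viability check covers a damaged inoculum. A strongly colitogenic microbiota could raise incidence, but four weeks is early even for the standard protocol.

A reasonable working estimate is therefore about 10%, or one of the twelve recipients, with zero to three plausible. The exact figure is uncertain, but it is fairly likely that most will have no or mild colitis. Before booking the pathologist or sizing the next study, switch to about 400,000 to 500,000 sorted CD4-positive CD45RB-high cells and plan necropsy for around weeks six to eight, letting weight and stool changes set the final date.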